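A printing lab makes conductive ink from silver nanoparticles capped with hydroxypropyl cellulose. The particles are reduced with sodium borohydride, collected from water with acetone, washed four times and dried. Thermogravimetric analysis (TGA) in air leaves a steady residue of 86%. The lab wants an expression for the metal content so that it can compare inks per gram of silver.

The expression follows from tracking what enters the powder and what leaves the pan.

Borohydride turns into sodium borate, which dissolves poorly in acetone-rich liquid. Each wash can dissolve this salt and drop it back onto the particles. The powder may therefore hold silver, polymer and a hydrated borate such as tincalconite.

Let one gram contain w grams of silver and b grams of tincalconite. Heating removes the polymer and the hydrate water, but 69% of the salt's mass remains. The residue fraction is

R = w + 0.69b.

Both terms are constant once heating has done its work, so a plateau appears with or without salt. TGA alone establishes only that w is at most 0.86.

Diffraction supplies a second equation. Scan from about 5 to 90° 2θ with copper radiation, look for borate reflections below silver's first peak near 38°, and quantify all crystalline phases by Rietveld refinement. If S and T are the silver and tincalconite weight fractions, then b/w = T/S. Substitution gives R = w(1 + 0.69T/S), or

w = R × S / (S + 0.69T).

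If salt were a fifth of the crystalline material, w would be about 0.73. Such a share is possible, but the evidence is too thin to assume it for any batch.

This derivation treats all the borate as crystalline, and silver's strong X-ray absorption can bias S downward. For an accurate comparison, digest a weighed portion in nitric acid and measure silver by plasma emission spectroscopy. Multiply each ink's powder mass by that fraction.

An assay matching R supports a pure silver residue. If it falls short, analyze for boron and sodium, remove any salt by dialysis against water, and assay again.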